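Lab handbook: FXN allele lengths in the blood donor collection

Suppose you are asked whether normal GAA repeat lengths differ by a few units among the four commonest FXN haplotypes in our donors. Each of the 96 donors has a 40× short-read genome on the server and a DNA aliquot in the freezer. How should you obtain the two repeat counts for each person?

Short-read counts are inferred from fragments overlapping the repeat. At this Alu-embedded tract, callers can mis-size or miss longer normal alleles, even those shorter than a read.

1. Take only SNP haplotypes from the genomes, since well-mapped SNPs are reliable.
2. Nanopore-sequence long-range PCR products from every donor, since apparent homozygotes may be carriers. Aim for about 3,000 repeat-spanning reads each.
3. Keep one basecalling model for comparability, then call with TRGT and inspect the reads.
4. Because depth cannot remove bias, check a subset by capillary sizing before reporting counts as exact.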